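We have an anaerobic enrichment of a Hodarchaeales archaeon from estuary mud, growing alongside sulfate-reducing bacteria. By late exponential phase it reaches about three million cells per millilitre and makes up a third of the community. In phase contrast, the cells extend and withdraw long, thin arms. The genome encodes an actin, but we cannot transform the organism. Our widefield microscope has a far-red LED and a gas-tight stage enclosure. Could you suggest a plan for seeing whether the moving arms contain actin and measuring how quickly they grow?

Start with the original SPY650-FastAct, without the X suffix. A probe's merits in eukaryotes do not predict how it labels Asgard actin. In Lokiarchaeum, the original stains bodies and moving protrusions, whereas FastAct_X and SiR-actin barely show. That ranking is qualitative and rests on one species, so try the alternatives alongside it if you can.

Plan separate movies for location and speed, because FastAct can roughly halve protrusion growth. The size of that effect is uncertain, and you should measure it in your organism.

1. Take late exponential or stationary culture with over a million target cells per millilitre and over 20% relative abundance. Yours qualifies.
2. Reserve an unstained portion, and dilute the probe stock 1:1,000 directly into the rest.
3. Load and seal glass chambers anaerobically. Skip poly-L-lysine, which slows protrusions and migration.
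4. Incubate for at least three hours. These are starting conditions, so then look for the lowest concentration that reveals arms that still move.
5. Image near 22 °C under anoxic gas, with 50 ms exposures at 640 nm every 10–30 seconds. Film the unstained portion by phase contrast.
6. Confirm that unstained cells and the bacteria in the stained sample stay dark.
7. Add swinholide A to separate aliquots. In Lokiarchaeum, about 50 ng/ml stops protrusion growth and migration, and 100–250 ng/ml should dim the stain without erasing it. Cytochalasin B does little there and makes a poor control.
8. Align each movie on the cell body, draw kymographs along the arms, and divide length change by elapsed time.

Use the fluorescence to show where actin lies, and report growth rates from the unstained cells. Give stained speed divided by unstained speed as your measure of how much the probe disturbs them.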